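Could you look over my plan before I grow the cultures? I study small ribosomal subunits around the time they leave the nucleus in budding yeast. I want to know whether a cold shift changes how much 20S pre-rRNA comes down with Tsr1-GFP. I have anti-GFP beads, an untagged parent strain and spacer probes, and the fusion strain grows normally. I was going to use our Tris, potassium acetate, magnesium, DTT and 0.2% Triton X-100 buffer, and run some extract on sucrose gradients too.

A pulldown reports only the associations that survive its buffer, and which ones survive depends on the bait. With the exportin Crm1, your buffer can lose every pre-ribosome, from nucleolar 35S onward. For that bait I would use phosphate and NaCl with EDTA, fluoride, vanadate and 0.2% NP-40. You are capturing Tsr1, an ordinary pre-40S assembly factor, so your usual buffer is the right choice.

1. Grow tagged and untagged strains to mid-log phase. Shift half of each culture to the cold, and harvest all samples at similar densities.
2. Chill the cells for five minutes with 0.1 mg/ml cycloheximide. Break them in your buffer with cycloheximide, protease inhibitors and RNase inhibitor, and clear the extracts.
3. Match the samples by A260, and set aside portions for input RNA, input protein and gradients.
4. Incubate equal amounts with anti-GFP beads. A reasonable starting point is 15 A260 units with 25 µl of beads for two hours at 4°C.
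5. Wash four times in the same cold buffer, handling all tubes alike.
6. Blot one fifth of the beads for Tsr1, and extract RNA from what remains.
7. Probe inputs and bead samples for 20S, then for 27S as a specificity control. The unshifted tagged sample should show clear 20S enrichment with little 27S.
8. Subtract the untagged background and normalize 20S to recovered bait. Compare this with input 20S, since cold may alter the amount of precursor available.
9. Run the gradients with magnesium present to preserve the particles, and blot the fractions to see whether Tsr1 moves between the free pool and particle fractions.

Repeat the experiment with independent cultures. If the controls behave and the difference is reproducible, you can report it as a change in the association of Tsr1 with 20S-containing particles.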